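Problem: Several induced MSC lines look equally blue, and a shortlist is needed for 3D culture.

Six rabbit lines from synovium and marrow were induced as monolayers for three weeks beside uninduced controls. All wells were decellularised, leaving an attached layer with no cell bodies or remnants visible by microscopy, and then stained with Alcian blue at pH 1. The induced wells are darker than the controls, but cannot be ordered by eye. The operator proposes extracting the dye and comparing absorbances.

Solution: Go ahead with the extraction. Total dye is misleading when intact cells hold stain internally, because a line that deposits little can then read as high as one that builds matrix. These wells were cleared of cells before staining, so the bound dye represents deposited material. Similar appearance may simply reflect how poorly the eye distinguishes deep shades of blue.

Rinse every well in the same way to remove unbound dye. Add an equal volume of 6 M guanidine hydrochloride to each, seal the plate and rock it until the colour has dissolved. Transfer equal aliquots to a reading plate and measure near 620 nm against an extractant blank. Dilute any sample above the linear range and correct for that dilution.

For each line, subtract the mean uninduced reading from the mean induced reading, then shortlist those with the largest differences. If replicate scatter covers the gap between two lines, report them as tied. As with any monolayer screen, confirm cartilage formation in 3D using safranin O and type II collagen staining.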